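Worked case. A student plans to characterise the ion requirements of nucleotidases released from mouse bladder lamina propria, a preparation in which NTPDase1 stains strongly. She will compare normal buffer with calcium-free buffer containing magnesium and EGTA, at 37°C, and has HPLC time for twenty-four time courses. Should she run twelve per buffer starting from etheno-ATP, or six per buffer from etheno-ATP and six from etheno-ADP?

In the first design, the second reaction is seen only through material supplied by the first. The level of any intermediate reflects both its formation and its removal, and in an enzyme mixture a treatment may alter these independently. More replicates sharpen the curve without reliably separating the explanations. Seeing ATP fall faster and ADP rise, the student could attribute everything to stimulation and overlook a complete block of the next step.

Both changes can occur together in this preparation. Calcium removal with EGTA, with magnesium retained, can accelerate ATP hydrolysis while preventing ADP hydrolysis, whereas the textbook account of NTPDase1 suggests mild slowing throughout. The cause is not established, and mixed results between laboratories make a direct check necessary.

She should choose the second design, using each substrate at 2 µM. After collecting in normal buffer and removing the tissue, she should wash the enzymes twice into either 1.8 mM calcium with 1.2 mM magnesium, or magnesium with 5 mM EGTA. Samples are quenched every two minutes for ten minutes, then at longer intervals up to an hour. Any ADP buildup is read against both ATP loss and the ADP-only reaction.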